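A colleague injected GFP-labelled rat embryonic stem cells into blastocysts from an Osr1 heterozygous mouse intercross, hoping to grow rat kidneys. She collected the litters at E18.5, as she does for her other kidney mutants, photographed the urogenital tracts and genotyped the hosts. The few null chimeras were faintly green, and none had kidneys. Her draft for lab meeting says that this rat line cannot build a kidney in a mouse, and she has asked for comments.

That conclusion would blame the cell line for an absence that the collection date could explain. Rescue needs roughly 30–40% rat cells in the tail, and embryos carrying that much are not expected to live beyond E14.5, probably because of heart defects. By E18.5, any rescued embryos would likely be gone.

She should repeat the experiment and dissect at E13.5, eleven days after transfer into E2.5 recipients. For each embryo, she needs viability, host genotype, kidney number and the GFP-positive percentage of dissociated tail by flow cytometry. She should plot kidney number against that percentage for each genotype, then report the fraction of live null chimeras with kidneys separately above and below the threshold. The quoted threshold rests on few embryos, so her own plot should guide the split. If no null reaches about 30–40%, the line has not yet been tested fairly.

For more mature tissue, she can grow the rudiments on filters in DMEM with 10% serum for five to seven days and stain for WT1, PAX2 and LTL.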